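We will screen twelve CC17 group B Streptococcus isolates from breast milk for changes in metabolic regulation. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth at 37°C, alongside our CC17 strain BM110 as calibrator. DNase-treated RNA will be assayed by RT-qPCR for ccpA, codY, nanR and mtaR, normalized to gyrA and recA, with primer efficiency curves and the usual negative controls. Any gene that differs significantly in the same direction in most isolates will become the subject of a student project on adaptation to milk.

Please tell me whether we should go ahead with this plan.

The measurement itself looks sound. DNase treatment and negative controls address genomic DNA, efficiency curves support the fold changes, and two reference genes make a normalization artifact less likely. Primer mismatches should be uncommon within a lineage as tight as CC17. Growth phase matters for these regulators, but harvesting every culture at mid-exponential phase deals reasonably with that.

My difficulty is with the selection rule. All twelve isolates are compared with one strain, so anything unusual about BM110 will appear as a change shared by the whole collection. If BM110 happens to express nanR at a third of the usual CC17 level, through its own ancestry or laboratory passage, twelve ordinary isolates will each show threefold upregulation. That is exactly the result that would launch the student project. Independent cultures would only make the difference more significant, and agreement among isolates offers little reassurance when they share a denominator. I cannot say that BM110 is atypical for these genes, but one unusual strain is at least as economical an explanation as parallel change in twelve, and the design cannot separate them.

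Growth in Todd-Hewitt broth is a lesser concern. It could miss differences expressed only in milk, just as transcript levels could miss altered regulator activity. Those limits weaken a negative result, but they do not undermine a screen for stable expression differences.

I would go ahead only after adding about six independent, low-passage CC17 isolates from other sources, such as vaginal carriage, matched as far as possible for region and period and processed in the same batches. BM110 can remain the calibrator, but the test should compare milk with non-milk isolates, treating each isolate as one replicate. A gene merits the project if those groups differ, whereas a shift from BM110 shared by both points to BM110 itself.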